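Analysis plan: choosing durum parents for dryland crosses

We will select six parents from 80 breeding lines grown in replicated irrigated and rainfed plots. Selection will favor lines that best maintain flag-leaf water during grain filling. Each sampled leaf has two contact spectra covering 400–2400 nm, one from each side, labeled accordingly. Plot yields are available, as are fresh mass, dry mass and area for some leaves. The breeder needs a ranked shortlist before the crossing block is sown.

Spectra will stay separated by face, because face could distort the ranking. Undersides are typically brighter in the near infrared and darker around 1600 nm, so indices contrasting these regions score them as wetter. Absorption at 1400 and 1900 nm suggests the reverse. Selecting on the contrast could therefore reward anatomy or dry matter.

1. We will fit each spectrum with the PROSPECT leaf model to obtain equivalent water thickness, our primary trait.
2. For this trait and every candidate index, we will fit face, regime and their interaction, with random effects for line, plot and leaf. No universal offset will be applied, since the near-infrared gap may fade without irrigation.
3. We will retain traits that respond to regime but not to face. Water thickness should qualify, although support is narrow, so we will also compare it with (fresh mass − dry mass)/area.
4. Lines will be ranked by their rainfed-to-irrigated ratio of water thickness, once per face. Parents must rank well on both lists and yield acceptably under rainfed conditions.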